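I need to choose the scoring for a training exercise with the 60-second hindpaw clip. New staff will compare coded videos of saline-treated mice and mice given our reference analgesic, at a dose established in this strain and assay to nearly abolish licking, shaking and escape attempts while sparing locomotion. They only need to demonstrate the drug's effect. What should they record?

The obvious choice is a drop in one behavior, which is ambiguous whenever another could have replaced it. Sensitized mice can lick a clipped paw less, probably because they are busy shaking it. With an unfamiliar treatment I would therefore time shaking and follow licking after removal.

That confusion requires a treatment that might increase shaking, however, and this dose is already known to suppress it under these very conditions. This is strong analgesia, which licking alone can detect.

I'll have the trainees use the conventional score, marking each licking episode during the minute and comparing seconds and bouts between groups.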